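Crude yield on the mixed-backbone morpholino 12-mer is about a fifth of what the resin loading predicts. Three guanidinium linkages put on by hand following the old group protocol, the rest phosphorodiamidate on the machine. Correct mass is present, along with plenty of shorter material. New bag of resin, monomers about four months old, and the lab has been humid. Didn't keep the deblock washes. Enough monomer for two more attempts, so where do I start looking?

My first suspect is the three manual guanidinium couplings, since 60% at each would alone leave about a fifth as full-length product. Before using more monomer, assign the shorter species in your crude by LC-MS. Truncations or deletions at those positions implicate the manual steps, while an even ladder points to wet or hydrolysed chlorophosphoramidates.

Also measure the new resin's loading by trityl or Fmoc release. If total recovered material is only a fifth, poor loading or incomplete cleavage moves to the top, because failed couplings still give shorter chains. Re-cleave the spent resin if you have it.

If the manual steps are failing and the protocol uses iodine and tetramethylpiperidine, look in a test coupling's drainings for a mass 107 above the thiourea. That means the base, itself a secondary amine, is consuming your activated monomer. Replace it with N-ethylmorpholine in dichloromethane, starting at 10 to 20 equivalents per thiourea. It forms no stable adduct, and the excess helps the yield without removing Fmoc. Add the thiourea last, avoid premixing, and double couple. EDC/DIPEA is a fallback.

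For an even ladder, check the monomers by phosphorus NMR, where two close peaks are normal. Replace the solvent and base with dry stock, dry good monomers under vacuum overnight, and confirm that neutralisation after deblocking is complete.

Prove the fix on a short oligomer containing one guanidinium linkage, using a few milligrams of resin. On the full run, quantify every deblock wash so you can stop as soon as a step drops.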